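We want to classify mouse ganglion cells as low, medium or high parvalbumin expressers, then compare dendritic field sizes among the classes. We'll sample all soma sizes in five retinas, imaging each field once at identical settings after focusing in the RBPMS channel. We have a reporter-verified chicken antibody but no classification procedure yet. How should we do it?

Unequal bleaching is the usual worry, but one exposure per field, focused in another channel, takes care of that. What concerns me is placing many cell types on one intensity scale. A reagent can identify positives perfectly while detecting its target better in some types, and no choice of cutoffs repairs the resulting order.

Large ganglion cells can be bright with chicken anti-parvalbumin and dim with an equally specific rabbit antibody, for undetermined reasons. Since large somata tend to have wide arbors, you might link high expression to big dendritic fields when another antibody would suggest the opposite.

Confirm the ranking independently before calling it expression. Add a rabbit antibody, ideally against a different epitope, with single-antibody controls and a dye swap. Measure both background-subtracted means inside RBPMS masks, form three groups from each, and cross-tabulate. Then do the dendritic comparison twice. Trust it if the directions match and the discrepancy is small against the effect. If not, report each as antibody labelling, without averaging them.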